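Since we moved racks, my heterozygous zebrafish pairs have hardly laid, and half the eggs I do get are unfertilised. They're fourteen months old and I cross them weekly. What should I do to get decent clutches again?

My best bet is that the move has unsettled fish already past their breeding peak. Rest them for two to three weeks, then cross fortnightly. Keep them in mixed-sex groups at about five per litre, with dry food twice daily plus live brine shrimp.

Check the new rack now, since rest won't fix bad conditions. Confirm 14 hours of light and ten of real darkness, looking for exit signs or equipment glowing at night. In the tanks themselves, aim for 27 to 28.5°C, pH 7 to 8, undetectable ammonia and nitrite, and conductivity matching the old rack. If young fish there are also struggling, suspect the rack.

Set pairs up in the evening with dividers, then release them at lights-on into fresh, shallow water with the insert tilted. Cross each sex to young, proven wild types to find the weak partners. Clear eggs that never cleave suggest the male, while eggs that are opaque when laid suggest the female. The first clutch after a break is often poor, so judge the second.

Raise the next generation from whatever you get, outcrossing and genotyping if necessary. If you have no usable clutches within six weeks, use IVF with carrier sperm and young wild-type eggs, and freeze some sperm too.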